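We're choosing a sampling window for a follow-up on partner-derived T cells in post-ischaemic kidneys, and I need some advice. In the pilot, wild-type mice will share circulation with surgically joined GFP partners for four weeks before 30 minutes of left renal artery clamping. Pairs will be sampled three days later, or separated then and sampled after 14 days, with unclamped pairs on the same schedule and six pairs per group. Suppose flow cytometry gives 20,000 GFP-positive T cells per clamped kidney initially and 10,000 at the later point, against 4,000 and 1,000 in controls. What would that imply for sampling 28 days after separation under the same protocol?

Over the 14 days after separation, your clamped kidneys would lose half their partner-derived T cells and the controls three quarters. The excess associated with clamping would fall from 16,000 to 9,000 cells, while enrichment would rise from fivefold to tenfold.

One concern is that joining and separation are inflammatory in themselves. However, joining precedes clamping by four weeks, and the unclamped pairs undergo both operations on the same schedule. To explain the difference, surgery would have to add thousands of cells selectively to clamped kidneys, when the late controls contain only 1,000 in total. Some interaction with injury is possible, but it is unlikely to dominate and would carry over into a follow-up using the same protocol.

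The larger uncertainty is the shape of the decline, which two time points cannot establish. Separation ends the supply from the partner, but GFP cells already in the host's blood and lymphoid organs can still enter the kidney, and cells within it can divide. The counts therefore describe net persistence. A long-lived subset could flatten the curve, while progressive atrophy of the clamped kidney could steepen it. For the later sample to fall even to 1,000 cells, though, the halving time would have to shorten from 14 days to about four. Nothing here suggests that, and post-ischaemic kidneys tend to retain T cell infiltrates for weeks.

Sampling 28 days after separation is therefore reasonable. Continued proportional loss gives a rough planning estimate of 5,000 GFP-positive T cells per clamped kidney against 250 in controls, with both somewhat higher if the decline slows. You should still see clear enrichment, although the controls may be too sparse for detailed subset analysis. Acquire as much of each digest as possible, keep the matched unclamped group, and record blood chimerism at harvest to help interpret the decline.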